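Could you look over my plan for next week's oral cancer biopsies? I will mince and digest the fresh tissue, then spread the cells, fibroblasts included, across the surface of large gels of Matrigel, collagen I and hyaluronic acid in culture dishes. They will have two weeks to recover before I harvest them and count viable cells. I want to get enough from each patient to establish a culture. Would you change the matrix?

I would keep it, collagen included. The trouble with collagen comes when tumour cells and their fibroblasts are packed into a dense spot in a small gel, which then contracts and breaks up in five days or so. You are spreading fresh biopsy cells over large gels. Practical experience with that format is that Matrigel, collagen and hyaluronic acid support two weeks of surface growth.

Here is how I would proceed:

1. Cast the gels to your usual recipe and let them set fully before the tissue arrives.
2. Process each biopsy promptly and distribute the suspension evenly over the surface.
3. Feed on your normal schedule, checking for attachment, outgrowth and contamination.
4. Harvest at two weeks, count viable cells, and note whether both tumour cells and fibroblasts are present.

Pure Matrigel with an invasion-promoting medium belongs to a later stage, should you move these cultures into densely spotted, week-long assays in small wells. For next week's biopsies, go ahead with the three-component gels.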